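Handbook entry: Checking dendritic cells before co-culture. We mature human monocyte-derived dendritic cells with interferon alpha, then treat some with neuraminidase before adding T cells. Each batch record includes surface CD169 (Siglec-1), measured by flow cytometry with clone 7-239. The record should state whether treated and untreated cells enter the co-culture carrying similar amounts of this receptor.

1. Add clone 7D2 as your approximate measure of abundance. A cell's own sialic acids can mask Siglec-1 from 7-239 despite its nanomolar binding, so removing them can brighten staining without adding receptor. Although 7D2 also blocks ligand binding, its signal changes little.
2. Incubate matched aliquots for one hour at 37 °C with buffer or 0.4 U/ml Clostridium perfringens neuraminidase. Confirm reduced MAL-II staining to show that digestion worked.
3. Stain with each clone in its own tube, because probes can interfere with each other. Titrate on both aliquots, since a plateau does not prove complete labeling.
4. Subtract background and calculate R = treated median / buffer median for each clone. R(7-239) / R(7D2) gives an uncalibrated index of unmasking.
5. Record similar abundance with greater access if 7D2 is nearly steady and the index repeatedly exceeds one. If both clones rise substantially, use surface biotinylation and immunoblotting, because abundance may have changed.
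6. Repeat across donors. This behavior is known from one overexpressing cell line, and primary cells may show no shift.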